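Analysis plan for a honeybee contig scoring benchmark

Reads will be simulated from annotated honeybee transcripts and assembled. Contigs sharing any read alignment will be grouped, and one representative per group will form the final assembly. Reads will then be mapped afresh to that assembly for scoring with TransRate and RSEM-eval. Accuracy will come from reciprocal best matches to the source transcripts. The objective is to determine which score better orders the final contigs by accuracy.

We will calculate a single Spearman correlation per tool across all matched representatives, assigning average ranks to ties. A second analysis omitting bottom scores is warranted when accurate, redundant contigs lose their reads to better ones, which can reverse the tools' order. Here, only one member of each read-sharing group reaches scoring, so that competition cannot occur. Low-scoring contigs will therefore stay in the analysis. We will report the number of contigs, both coefficients, and their difference with a paired bootstrap interval, and limit conclusions to assemblies prepared this way.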